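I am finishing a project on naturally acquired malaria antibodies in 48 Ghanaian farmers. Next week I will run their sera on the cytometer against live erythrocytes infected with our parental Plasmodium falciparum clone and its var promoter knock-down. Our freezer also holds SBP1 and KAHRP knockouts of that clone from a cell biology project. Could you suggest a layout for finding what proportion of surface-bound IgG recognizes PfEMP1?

A var knock-down apparently still displays PfEMP1, enough to explain perhaps half of the IgG it binds. Treating it as PfEMP1-free would probably put your answer 10–20 percentage points too low. Thaw the SBP1 knockout, in which PfEMP1 transport is blocked, and make that your baseline.

1. Stain stage-matched parent, knock-down and SBP1 knockout side by side with 1:10 sera, including unexposed donors.
2. Take infected minus uninfected geometric mean fluorescence. Keep sera whose parental value is over three standard deviations above the unexposed mean, then deduct each line's unexposed mean.
3. Calculate **(parent − knockout)/parent**. Show (parent − knock-down)/parent beside it as the cautious estimate.

Should the thaw fail, substitute knock-down cells exposed to 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, then inhibited and washed. That strips sensitive PfEMP1 variants while reportedly leaving RIFINs, unlike 1 mg/mL.

Evidence that these baselines agree is slim, so compare them using several of your sera. Either might lose additional antigens and inflate the PfEMP1 proportion.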